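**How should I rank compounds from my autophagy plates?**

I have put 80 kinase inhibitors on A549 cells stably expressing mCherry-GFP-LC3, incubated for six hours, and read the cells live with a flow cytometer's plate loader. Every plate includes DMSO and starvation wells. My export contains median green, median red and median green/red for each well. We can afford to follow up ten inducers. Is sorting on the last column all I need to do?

That sort could bury your best inducers. GFP dims on reaching acidic lysosomes, and mCherry is subsequently broken down. By six hours the two losses can be almost equal, leaving green/red nearly flat despite active flux. Not every lab sees this, so first examine the red column in your starvation and compound wells.

Unless red is stable, rerun with an A549 line carrying mCherry-GFP without LC3, giving it every treatment. Nonspecific shifts of several percent matter when true effects may be only about a fifth of the signal.

For each colour, work out R = (compound/DMSO in the LC3 line) ÷ (compound/DMSO in the control line), using same-plate medians. Your autolysosome formation score is 1 − R(green), and your degradation score is 1 − R(red).

Plot one against the other, with cutoffs based on DMSO scatter in three or more independent experiments. Rank by formation. Compounds that also clear the degradation cutoff have evidence of complete flux, while green loss alone suggests lagging degradation. Take your ten through dose series and LC3 blots with and without bafilomycin A1.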